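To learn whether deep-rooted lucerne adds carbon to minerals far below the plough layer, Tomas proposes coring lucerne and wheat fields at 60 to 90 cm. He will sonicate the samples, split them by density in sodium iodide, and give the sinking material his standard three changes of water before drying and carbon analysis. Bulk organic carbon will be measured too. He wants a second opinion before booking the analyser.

A quick reading could credit lucerne with a difference that really reflects unequal losses into the wash water. In topsoils, three washes remove about a tenth of total organic carbon, from almost none to a fifth depending on the soil. That loss is not established for subsoil, so Tomas should test his own material and not apply a topsoil correction.

He should analyse the iodide for carbon and nitrogen, confirm that the analyser tolerates it, and prepare washed and unwashed replicates from both crops. For the unwashed ones, he draws off the liquid and dries, weighs and homogenises the solids with their salt. Carbonates can be removed by acid fumigation in a hood.

Each pool is concentration × fraction mass ÷ starting dry soil mass, with retained salt included in both measurements. Summed pools divided by bulk carbon give recovery. Nitrogen would need a separate check.

A few replicates can miss a real loss, so nonsignificance alone does not justify washing. Unless the comparison excludes a loss that matters, he should use unwashed fractions.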